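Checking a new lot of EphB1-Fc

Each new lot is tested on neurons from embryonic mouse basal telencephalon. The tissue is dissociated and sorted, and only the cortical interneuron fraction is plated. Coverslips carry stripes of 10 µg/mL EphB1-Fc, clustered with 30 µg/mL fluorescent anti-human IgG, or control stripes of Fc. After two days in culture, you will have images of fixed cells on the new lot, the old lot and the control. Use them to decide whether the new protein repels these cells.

1. Confirm which cells were plated. In mixed cultures, a dose that repels interneurons can be too weak to stop striatal neurons, which then look unresponsive until tested at about fivefold more. These coverslips hold only interneurons, scored for repulsion, so keep the standard dose.

2. Check that the Fc control matches EphB1-Fc in molarity and antibody concentration. Otherwise, a difference in coating could pass for guidance.

3. Count somata on and off the stripes, and divide each count by the corresponding area. Wider lanes collect more cells by chance, and using densities corrects for this.

4. Calculate preference from these densities as D_on/(D_on + D_off) for each coverslip. This puts cultures on a common scale, where 0.5 means no preference and lower values mean avoidance.

5. Accept the lot if its values fall consistently below 0.5, much like those of the old lot, while Fc stays near 0.5. If cells also avoid Fc, repeat the coating, because the avoidance cannot yet be attributed to EphB1.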